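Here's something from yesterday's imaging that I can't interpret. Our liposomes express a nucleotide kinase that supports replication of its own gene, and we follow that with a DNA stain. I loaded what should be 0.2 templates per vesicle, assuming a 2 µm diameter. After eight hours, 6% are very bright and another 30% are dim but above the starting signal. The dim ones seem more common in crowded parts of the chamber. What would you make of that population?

My best guess is that the dim vesicles contain template but little active kinase, and replicate weakly on nucleotides leaking from bright neighbours. That requires higher loading than you calculated: 0.2 templates per vesicle gives only 18% occupancy, and you see 36% positive. A true diameter of 2.6 µm would close that gap, so measure the sizes first.

There are three explanations to separate:

1. Cross-feeding, which is possible despite the nucleotides' charge, predicts that dim signal rises near bright vesicles. Dilute them five- to tenfold or add external apyrase, checking that the bright ones still amplify.
2. Stray light from neighbours also tracks crowding, and is quickest to check. Subtract local background in yesterday's images and see whether nearby gaps brighten equally. If so, use thinner confocal sections and sparser fields.
3. Slow dye uptake, RNA staining or kinase-independent replication could raise the baseline, though these explain crowding poorly. Compare no-template, no-DNA-polymerase and inactive-kinase samples at eight hours, and set your threshold from those.

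Next run, mix in separately labelled vesicles carrying either inactive-kinase template or no DNA. If only the template-containing ones brighten near active neighbours, that supports cross-feeding. If both do, suspect optics or staining. Until then, count only the bright 6% as convincing positives, which is plausible because many single templates express poorly.

If it is cross-feeding, try about 30 mol% cholesterol to tighten lipid packing. It may only partly stop the transfer, so repeat the mixing test with and without it.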